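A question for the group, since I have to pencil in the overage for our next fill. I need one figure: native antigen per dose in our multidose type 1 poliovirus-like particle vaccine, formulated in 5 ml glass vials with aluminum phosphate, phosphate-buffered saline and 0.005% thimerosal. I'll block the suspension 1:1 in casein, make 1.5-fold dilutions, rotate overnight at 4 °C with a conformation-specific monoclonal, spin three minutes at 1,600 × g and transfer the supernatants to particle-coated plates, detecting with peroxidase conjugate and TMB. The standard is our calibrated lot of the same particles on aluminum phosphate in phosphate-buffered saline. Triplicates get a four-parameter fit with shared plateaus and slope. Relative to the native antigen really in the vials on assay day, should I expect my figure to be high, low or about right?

In this assay we measure leftover antibody, so anything that lowers the plate signal counts as more antigen. Both vaccine and standard contain the same particles on aluminum phosphate, so adsorption, antibody trapping and pelleting should largely cancel, assuming similar adjuvant loading. Casein and the overnight incubation are common to both. Only the vaccine contains thimerosal, which is known to damage the native antigenicity of poliovirus, particularly type 1.

It is tempting to say that our figure will therefore be low. But antigen destroyed in the vial is really gone, and a conformation-specific antibody is right not to count it. Further loss overnight would be an error, though one cold night at half strength or less should add little to what storage has already done.

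Now let's follow the thimerosal through the spin. It is soluble, so it travels with the supernatant onto the plate, at up to 0.0025%. Direct inhibition of peroxidase is unlikely to matter, since we would normally wash before adding conjugate. Before that wash, however, it sits on coating particles that have never met preservative, probably at room temperature or warmer. If it damages their native epitope, less antibody binds, and we credit the vaccine with antigen it doesn't contain. The standard's wells suffer no such loss. Because thimerosal dilutes in step with the vaccine, the effect could resemble a shifted curve, and forcing shared plateaus and slope could conceal the distortion.

I would expect the figure to err high, with only moderate confidence, because we don't know how fast dilute thimerosal acts on this coating and the effect could be small. The risk is that we set too little overage. Before pencilling it in, let's run antigen-free formulation with and without thimerosal through the same dilutions and assay, and trust the figure only over dilutions where their signals agree.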